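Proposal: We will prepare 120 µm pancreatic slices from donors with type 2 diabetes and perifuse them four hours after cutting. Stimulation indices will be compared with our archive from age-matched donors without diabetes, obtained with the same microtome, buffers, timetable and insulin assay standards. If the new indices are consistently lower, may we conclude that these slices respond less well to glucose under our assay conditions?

Review: Many readers would ask about donor age, but the groups are matched for it. I paused instead over testing function so soon after a harsh preparation, since cells can react to handling in ways that pass for their own traits. Heavy doses of drugs meant to freeze ribosomes with their partner proteins can reduce that very association, probably by stressing the cell.

Cutting does temporarily lower the insulin response of human slices, which is why a baseline for long-term culture needs about a day's recovery. To create a difference through timing, though, one group must have had longer to recover. Your archive followed the same timetable, and same-day testing is the right match for same-day data. Keep the four-hour schedule. A deficit that stands out from the wide variation among donors would support your conclusion as worded.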